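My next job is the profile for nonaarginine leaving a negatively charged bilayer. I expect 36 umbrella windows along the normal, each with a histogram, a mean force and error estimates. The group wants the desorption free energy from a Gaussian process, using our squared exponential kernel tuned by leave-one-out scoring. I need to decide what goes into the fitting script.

Ordinarily I would fix the diagonal noise at the simulation errors and tune only the kernel, but here that collapses the length scale and inflates profile error roughly sixfold.

I therefore need four unknowns: length scale, amplitude, one noise level for histograms and another for forces. I'll try broad priors on their logarithms, letting both noises rise well past the simulation estimates. The No-U-Turn sampler can explore the leave-one-out score plus those log priors in minutes. I will average the curves over its draws and take the desorption free energy from that average.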